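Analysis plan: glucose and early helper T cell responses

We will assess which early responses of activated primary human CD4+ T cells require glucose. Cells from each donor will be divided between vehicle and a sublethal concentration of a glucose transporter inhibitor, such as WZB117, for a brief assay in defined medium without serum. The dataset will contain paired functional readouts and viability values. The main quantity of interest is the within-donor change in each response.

A hasty analysis would label every decrease glucose-dependent, including any caused by reduced respiration. In this system WZB117 lowers oxygen consumption at as little as 1 µM, with full glycolytic blockade only at 100 µM. As results are inconsistent across laboratories, we will verify each inhibitor in our cells before interpreting it.

Oxygen consumption and acidification will be recorded in medium containing 1 mM glutamine and lacking glucose, bicarbonate and serum. After baseline, separate wells will receive vehicle or inhibitor (1, 5, 12.5, 25, 50 or 100 µM) for 24 minutes, then glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm glycolytic acidification.

The primary eligibility criterion will be oxygen consumption matching concurrent vehicle before glucose. A dose must also leave it no lower afterwards, largely abolish glucose-driven acidification and maintain viability. We will reconfirm eligibility under functional assay conditions, without claiming that it excludes all off-target effects.

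Decreases at ineligible doses will be reported only as drug sensitivity. If no dose is eligible, we will test independently, attempting glucose withdrawal and add-back first.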